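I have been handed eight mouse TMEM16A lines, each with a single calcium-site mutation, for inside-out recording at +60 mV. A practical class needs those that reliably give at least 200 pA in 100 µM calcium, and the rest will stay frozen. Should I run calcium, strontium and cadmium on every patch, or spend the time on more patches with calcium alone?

With one activator, all my repeats depend on the same binding step, and repeats with a common weakness can unanimously mislead. Different tree-building programs will likewise agree on the wrong bacterial genus when given one faulty alignment.

Some of these lines may well hold working channels that calcium cannot open. Strontium would tend to miss them too, while millimolar cadmium, though about 1,000-fold weaker than calcium on wildtype, can open such mutants without an added cysteine.

But that only misleads me if I read silence as absence. The class needs current in 100 µM calcium, which I will measure directly. A line that responds only to cadmium stays frozen, just like one with no channels. I'll use calcium alone, record more patches, and pass on the lines that consistently reach 200 pA.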